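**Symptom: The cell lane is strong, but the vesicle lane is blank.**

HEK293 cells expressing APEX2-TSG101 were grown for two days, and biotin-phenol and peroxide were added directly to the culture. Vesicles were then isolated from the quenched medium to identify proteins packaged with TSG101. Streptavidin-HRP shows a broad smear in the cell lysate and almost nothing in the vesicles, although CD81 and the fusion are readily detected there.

**Likely cause:** Vesicles dispersed in medium can escape detectable labelling despite carrying APEX2. Dilution is suspected, although peroxide consumption or radical quenching may contribute. Concentrating them afterwards cannot recover a tag that was never attached.

**Remedy:** Start again, and pellet the vesicles before labelling.

1. Collect untreated medium after about 48 hours with vesicle-depleted serum. Label the cells separately.
2. Spin at 300 × g for 10 minutes and 2,000 × g for 20 minutes.
3. Concentrate the supernatant about tenfold by ultrafiltration, then pellet by polymer precipitation.
4. Without disturbing the unlysed pellet, apply 500 µM biotin-phenol for 30 minutes, then 1 mM H2O2 for one minute.
5. Quench and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide. Lyse in RIPA containing quenchers.

**Verification:** Support for this remedy is limited and qualitative, so blot about 25 µg beside a pellet given no peroxide. Proceed to capture only if the smear clearly exceeds that control, and include an unlabelled pellet in the pulldown.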